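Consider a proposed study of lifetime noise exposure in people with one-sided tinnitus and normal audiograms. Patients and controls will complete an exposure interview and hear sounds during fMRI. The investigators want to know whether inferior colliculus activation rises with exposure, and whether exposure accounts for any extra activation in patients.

Most analysts would first extract one response per person and regress it on exposure and group. Yet the extra activation they hope to explain may depend on the extraction. Patients can show larger responses with individually traced boundaries and per-condition voxels, while the same scans yield no significant overall excess with a template and fixed voxels.

Begin with the boundary, which probably has the greater effect. Obtain template outlines and tracings made blind to group and exposure. Apply one rule to both, such as keeping the top 10% of voxels from each person's F-test of all sounds against silence, and calculate percent change from their baseline. Fit identical models. Then, with the boundary held constant, compare fixed and per-condition selection.

At each stage, examine the size and confidence interval of the group difference, before and after adjusting for exposure. Examine the exposure slope too, since its sensitivity to these choices has yet to be established. The investigators should offer noise exposure as a candidate explanation only if both the excess and its relation to exposure persist through the two changes.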